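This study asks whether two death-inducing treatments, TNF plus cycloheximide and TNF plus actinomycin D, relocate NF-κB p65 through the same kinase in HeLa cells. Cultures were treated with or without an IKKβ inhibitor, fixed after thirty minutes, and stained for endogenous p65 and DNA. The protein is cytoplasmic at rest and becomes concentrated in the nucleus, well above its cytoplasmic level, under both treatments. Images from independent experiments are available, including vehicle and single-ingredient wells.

The analysis will use a standard nuclear translocation score. When a resident nuclear protein enters the cytoplasm of dying cells, nonspecific release can mimic regulation, and a related nuclear protein must be imaged under each treatment. Here p65 travels inward and becomes concentrated in the nucleus. Loss of nuclear contents cannot produce that pattern, so no comparator for release is required.

We will define nuclei from the DNA stain and sample a cytoplasmic ring around each. After background subtraction, each cell's score will be its mean nuclear intensity divided by its mean cytoplasmic intensity. Segmentation and exclusion rules will be identical across wells.

We will take the median log ratio for each condition in each experiment and model the effects of treatment, inhibitor and their interaction, with experiment as a block. Single-ingredient wells will show whether TNF alone is sufficient. Effects will be reported with confidence intervals.

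Suppression under both treatments will support shared IKKβ-dependent import, to be confirmed by knockdown. Any effect on survival will be measured separately.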